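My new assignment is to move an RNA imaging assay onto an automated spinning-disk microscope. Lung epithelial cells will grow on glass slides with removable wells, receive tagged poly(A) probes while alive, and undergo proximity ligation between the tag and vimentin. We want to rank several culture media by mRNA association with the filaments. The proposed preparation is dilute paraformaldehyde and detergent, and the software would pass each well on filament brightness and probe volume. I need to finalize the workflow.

Those two quality checks cannot choose a fixative for me. In the A549 lung line, both come out about the same after 1% paraformaldehyde with Triton as after methanol with acetone, yet the solvents give more ligation puncta. Paraformaldehyde falls short in microtubule-stabilizing buffer too. Automating the microscope does nothing to change that, and our lung cells will probably show the same gap.

I will let the cells recover from probe delivery for 15 minutes in growth medium and take off the wells so that only glass meets the solvents. The slides then get methanol for 10 minutes and acetone for 2, at −20 °C. The microscope must collect the full depth of each cell so that I can divide its puncta by its probe volume.

That ratio will be my test of the preparation, alongside untagged-probe and depolymerized-vimentin wells, where I want almost no puncta. The scores are for relative ranking only. I am writing methanol and acetone into the workflow, with identical timing for every medium.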